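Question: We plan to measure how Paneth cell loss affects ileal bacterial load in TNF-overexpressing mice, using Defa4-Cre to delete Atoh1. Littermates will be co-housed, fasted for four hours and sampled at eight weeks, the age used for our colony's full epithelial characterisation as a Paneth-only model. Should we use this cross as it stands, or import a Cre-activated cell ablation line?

Best answer: Whenever one promoter decides which cells are removed, ask whether it is being trusted outside the conditions where it proved selective. That is how other populations get swept in and their functions misassigned.

With this cross, the condition that matters is age. From around six months, expect the small intestine to lack goblet and enteroendocrine cells as well, with the colon spared. A bacterial increase in such animals could be wrongly blamed on Paneth loss alone, which is why the model needs validating at the age of use.

You already have that. Eight weeks lies within the 6–10 week window in which the cross works as a Paneth ablation, and matches your own characterisation. Importing a line to avoid the late phenotype would gain you nothing. Use your cross, sample at eight weeks, and compare with the littermates as planned.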